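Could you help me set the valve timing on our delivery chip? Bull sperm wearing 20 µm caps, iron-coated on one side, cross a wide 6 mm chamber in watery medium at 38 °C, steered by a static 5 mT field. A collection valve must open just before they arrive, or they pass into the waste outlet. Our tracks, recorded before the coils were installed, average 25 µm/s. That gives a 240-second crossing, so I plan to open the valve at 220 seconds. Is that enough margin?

Opening at 220 seconds could send most of your swimmers to waste, because they will probably swim faster once steered. The field increases distance per beat without changing beat frequency, probably because restraining the head's side-to-side rotation alters the tail's waveform.

Plan provisionally on 1.6 × 25 = 40 µm/s, which makes a straight crossing last 6,000/40 = 150 seconds. That factor rests on limited evidence, so calibrate before programming the valve.

1. Film swimmers with the field off and at 5 mT, at about 500 frames per second for three seconds.
2. Smooth positions over 0.1 seconds and compare path speeds.
3. Toggle the field on one swimmer to confirm that the gain reverses, and check that empty caps do not drift.
4. Measure each guided cell's rate of progress toward the valve. Helical paths make this lower than path speed.
5. Divide 6,000 µm by each rate to obtain the spread of arrival times.

Open the valve shortly before the earliest predicted arrival, and hold it open through that spread.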